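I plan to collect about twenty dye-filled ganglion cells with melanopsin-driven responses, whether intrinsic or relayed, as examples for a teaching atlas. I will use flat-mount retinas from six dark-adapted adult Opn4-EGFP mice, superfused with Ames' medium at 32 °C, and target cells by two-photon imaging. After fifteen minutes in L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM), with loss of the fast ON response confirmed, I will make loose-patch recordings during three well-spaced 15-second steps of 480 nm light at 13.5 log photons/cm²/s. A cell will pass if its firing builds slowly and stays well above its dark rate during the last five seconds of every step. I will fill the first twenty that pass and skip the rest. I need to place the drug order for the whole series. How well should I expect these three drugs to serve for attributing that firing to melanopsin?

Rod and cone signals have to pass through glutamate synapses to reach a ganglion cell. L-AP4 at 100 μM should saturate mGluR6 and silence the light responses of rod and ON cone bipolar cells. DNQX and D-AP5 also suppress bipolar output, so the ON pathway, the likeliest mimic of my response, is interrupted twice, and I am confirming that its fast response disappears.

Could the OFF pathway survive? DNQX is competitive, so its block may be incomplete and may vary between preparations, and losing the ON response would not tell me. That would matter if I needed a flat voltage trace or were attributing every remaining response to melanopsin. But residual OFF input should reduce firing during the light and perhaps cause a burst afterward. My cells pass only if their firing builds slowly and stays well above the dark rate late in all three steps, so such a leak would not admit a false example.

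Gap junctions remain open, which suits me because relayed responses qualify. Missing some weak responders is also harmless, since I want twenty examples and make no claim about proportions. These three drugs should serve well, and I will order L-AP4, D-AP5 and DNQX for the whole series and run it as planned.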